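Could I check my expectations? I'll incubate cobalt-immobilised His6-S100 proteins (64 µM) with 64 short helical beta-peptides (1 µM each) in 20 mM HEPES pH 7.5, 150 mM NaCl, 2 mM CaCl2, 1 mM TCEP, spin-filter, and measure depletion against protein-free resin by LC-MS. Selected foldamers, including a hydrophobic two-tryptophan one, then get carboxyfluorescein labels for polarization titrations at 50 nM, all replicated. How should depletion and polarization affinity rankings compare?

Both readouts follow the fraction bound in solution, so tighter binders should deplete more and titrate at lower protein concentrations. Could the two-tryptophan foldamer aggregate and mimic binding? At 1 µM, and 50 nM once labelled, that is unlikely for a short peptide, and protein-independent losses would also appear with your blank resin. With 64 µM protein against 64 µM total peptide, competition should be modest unless many members bind tightly. Depletion will level off for the strongest binders, though, so polarization will separate those better. I'd expect the rankings to agree broadly, with strongly depleted foldamers giving the lowest dissociation constants and a few swaps among close neighbours.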